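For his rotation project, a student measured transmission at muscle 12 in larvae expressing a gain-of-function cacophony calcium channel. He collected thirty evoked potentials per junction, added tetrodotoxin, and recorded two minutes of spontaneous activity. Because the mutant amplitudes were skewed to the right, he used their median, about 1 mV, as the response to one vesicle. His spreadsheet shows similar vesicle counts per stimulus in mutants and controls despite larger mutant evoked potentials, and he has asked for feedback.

The similar counts may come from an inflated denominator. Tetrodotoxin removes giant events at such excitable terminals, yet even the median mini can remain high, probably because vesicles fuse together.

He should measure single vesicles by stimulating strongly without tetrodotoxin, adjusting calcium downward for each line until roughly 80% of trials fail. Mutants may require 0.1 mM or less. After several hundred trials, the first histogram peak above failures gives quantal size for recalculating his counts. Since the multivesicular explanation is unproven, he should verify that this peak holds steady in lower calcium and compare it with control minis.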